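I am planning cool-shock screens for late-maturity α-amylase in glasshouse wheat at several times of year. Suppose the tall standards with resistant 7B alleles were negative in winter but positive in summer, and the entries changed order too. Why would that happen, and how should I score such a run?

Summer shocks can indeed boost expression, rearrange entries and turn Halberd, Maringa and Chinese Spring positive, though labs' experiences differ. The cause is unknown. Two untested ideas are that warm growth makes the temperature drop larger, or that faster-developing grain meets the shock at a more sensitive stage. Include shocked and unshocked controls every time to detect the rise. Standards that rise would loosen your cutoff, so set them aside and try scoring against shocked Hartog and Janz, once you have confirmed that these stayed low and a susceptible control went high.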